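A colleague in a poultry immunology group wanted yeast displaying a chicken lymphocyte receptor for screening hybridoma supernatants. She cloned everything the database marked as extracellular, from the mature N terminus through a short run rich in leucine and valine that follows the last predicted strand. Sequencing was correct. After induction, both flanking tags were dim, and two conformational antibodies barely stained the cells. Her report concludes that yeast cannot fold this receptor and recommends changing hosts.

The conclusion is premature, because that leucine- and valine-rich run could explain all the weak signals. An extracellular annotation describes membrane topology and can extend past the fold. An exposed hydrophobic tail probably makes the whole fusion aggregate and stay inside the cell, dimming even the N-terminal tag and nearly abolishing conformational binding.

She should build a version without the run, using a nearby exon junction as a candidate cut point and preserving structural cysteines and needed epitopes. The native signal peptide should stay out, since it can do similar harm. She should then stain both versions for both tags and with both antibodies in three independent inductions, dividing each geometric mean fluorescence by the trimmed version's value. Ratios well below one for both tags mean that the tail impairs display, and still lower antibody ratios suggest that it impairs folding too.

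This effect is documented for a single protein, so her comparison must decide. If trimming restores the tags but binding stays weak, she then has grounds to suspect an unstable fold.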